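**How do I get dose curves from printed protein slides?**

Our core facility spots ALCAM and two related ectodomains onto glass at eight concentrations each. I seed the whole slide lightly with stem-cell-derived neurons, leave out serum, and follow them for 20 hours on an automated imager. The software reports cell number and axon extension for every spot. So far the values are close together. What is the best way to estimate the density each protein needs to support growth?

**Accepted answer:** Look between the spots before fitting anything. If neurons grow there too, your zero dose already supports growth. That can happen on glass within a day, even with few cells and no serum, apparently because they deposit proteins themselves. An active ligand can then look flat, and subtracting the baseline won't reveal what it could support alone. Experience differs between labs, so check your own slides.

The essential change is to make everything except the ligand nonadhesive.

1. Replace the printed slides with glass carrying hexagonal arrays of gold dots about 5 nm wide, made by block copolymer micelle nanolithography. Inspect every batch by electron microscopy.
2. Choose spacings such as 30, 55, 70, 85 and 140 nm. If each dot holds one protein, molecules/µm² = 1.155 × 10⁶/d², with d in nanometers. Work downward from roughly native membrane density until cells stop attaching.
3. Passivate the surrounding glass with polyethylene glycol (PEG) silane.
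4. Couple a thiol-nitrilotriacetic acid linker to the gold, then load nickel.
5. Use ectodomains His-tagged at the end normally nearest the membrane, so they point toward the cells. Apply each to its own arrays at 1 µg/mL in PBS, and leave overnight at 4°C.
6. Wash for 15 minutes, five times over, and seed.
7. Run PEG-only glass, which should capture almost nothing, alongside bare glass for background and laminin as a positive control. Antibody staining, cells and axons should all be confined to the pattern.
8. Analyze counts and extension independently, since one may fall while the other holds steady. Fill in spacings around any threshold or dip.

Success may not mean longer axons. What you gain is evidence that the protein suffices at a known density. If you must use another blocked slide, first show that it stays cell-free without ligand for all 20 hours.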